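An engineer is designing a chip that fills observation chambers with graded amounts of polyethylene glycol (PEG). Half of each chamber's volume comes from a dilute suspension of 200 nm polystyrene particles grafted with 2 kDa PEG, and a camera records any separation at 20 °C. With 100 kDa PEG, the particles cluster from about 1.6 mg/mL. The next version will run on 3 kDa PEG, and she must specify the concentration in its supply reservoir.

Chambers separate when excluded polymer generates enough attraction, about 2πRnδ² kT for particle radius R, chain number density n and coil radius δ. Holding this constant suggests merely doubling the dose. However, the formula assumes hard surfaces, and short coils may enter the soft coating, so it falls far short.

Substitute the empirical relation: short-chain onset ≈ 40–50 × long-chain onset, by mass. This gives 64–80 mg/mL. A 300 mg/mL reservoir, halved on mixing, reaches 150 mg/mL. Because the relation is only sparsely tested, span 0–150 mg/mL and locate where rapid settling begins.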